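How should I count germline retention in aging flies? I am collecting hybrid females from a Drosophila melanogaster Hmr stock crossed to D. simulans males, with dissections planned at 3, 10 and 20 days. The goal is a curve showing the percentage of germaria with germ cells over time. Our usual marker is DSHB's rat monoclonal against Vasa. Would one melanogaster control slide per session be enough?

No, because that slide will look fine even if you miss nearly every occupied hybrid germarium. Your antibody detects Vasa from melanogaster but not from simulans. In young hybrids, germaria and chambers up to stage 3 appear to have detectable Vasa only from the simulans allele. Build your curve with a cross-reactive antibody, such as a polyclonal you have shown to stain both species' germaria. Whether the pattern holds in older females is unknown, so include the monoclonal as a co-stain at each age. Germaria labeled only by the polyclonal count as occupied.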